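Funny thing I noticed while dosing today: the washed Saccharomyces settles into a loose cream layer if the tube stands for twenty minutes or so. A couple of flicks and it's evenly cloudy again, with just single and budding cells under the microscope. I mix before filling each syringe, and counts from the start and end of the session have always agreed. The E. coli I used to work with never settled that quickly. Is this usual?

Yes, that's entirely normal. Saccharomyces cells are about 5 µm across, against roughly 1 by 2 µm for E. coli, and settling speed rises with the square of diameter, so yeast sink tens of times faster. Easy resuspension into single and budding cells shows they aren't clumping, and your matching counts show the dose is staying consistent.

Keep mixing as you do. They also settle inside the syringe, so if a loaded one sits for a few minutes, invert or roll it before dosing.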